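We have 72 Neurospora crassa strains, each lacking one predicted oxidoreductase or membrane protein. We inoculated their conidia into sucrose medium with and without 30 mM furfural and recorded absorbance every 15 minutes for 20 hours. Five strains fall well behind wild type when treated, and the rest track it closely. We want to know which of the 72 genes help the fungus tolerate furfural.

An absorbance curve arises as conidia germinate and young hyphae begin scattering light. A colony's radius instead records days of extension: radius ≈ starting radius + rate × (time − delay). A deletion could reduce that sustained rate while barely changing early turbidity. This explanation is unproven and the evidence is thin, but a strain can be furfural-sensitive on agar and normal in wells.

It follows that all 72 strains need agar testing. Spot equal inocula beside wild type in three independent replicates at 0, 30 and 60 mM, since a defect may appear at only one dose. Measure radii for several days, fitting rates after growth starts.

Dividing treated by untreated rate cancels general slowness. Dividing again by wild type's ratio cancels ordinary inhibition:

S = (mutant treated/untreated) / (wild-type treated/untreated).

Thus S below one indicates sensitivity. Because a slope omits earlier events, separately score lag, liquid endpoint inhibition, and germination at four and six hours. Any reproducible defect beyond wild-type variation keeps a strain in, pending complementation in the format that exposed it.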